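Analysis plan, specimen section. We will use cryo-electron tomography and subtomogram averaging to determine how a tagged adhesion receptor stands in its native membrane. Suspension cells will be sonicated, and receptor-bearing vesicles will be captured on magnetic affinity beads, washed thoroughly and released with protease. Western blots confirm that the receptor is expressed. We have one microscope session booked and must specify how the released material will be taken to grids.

The natural choice is to concentrate the eluate and freeze it. However, even well-washed vesicles can image poorly, probably because protease, stray proteins and fragments raise the background. We will therefore run the eluate over Superose 6 Increase 10/300, pool the void peak near 8.5–9 ml, concentrate it and freeze immediately. The vesicles emerge together while smaller material lags behind, which can greatly improve contrast and distribution. Because the supporting evidence is limited and qualitative, we will also image pre-column eluate at matched vesicle concentration and similar ice thickness.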